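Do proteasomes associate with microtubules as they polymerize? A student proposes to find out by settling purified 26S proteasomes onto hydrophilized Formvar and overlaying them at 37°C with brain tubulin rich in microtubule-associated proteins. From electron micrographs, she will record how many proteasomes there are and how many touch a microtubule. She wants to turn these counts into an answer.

Start with an empty grid. Microtubules stick to it during warm polymerization, and a short block on ice does not stop them. Any object on that film therefore has some probability, b, of an incidental contact.

Now let proteasomes bind with probability s. If the two routes are independent, a proteasome remains untouched with probability (1 − b)(1 − s). The observed contact fraction is then

p = b + s(1 − b).

Thus p is positive even when s is zero, and interpreting it requires b.

First make b smaller. Block the loaded grids with serum and albumin on ice, then with 10% goat serum plus protease inhibitors for 15 minutes, by default at 37°C. This leaves b above zero.

Next estimate b from the contact fraction of proteasome-sized latex beads handled identically. When counting p, reject lookalikes of the kind seen in tubulin-only images. Rearranging gives

s ≈ (p − b)/(1 − b).

Since latex and protein surfaces differ, small values are unconvincing. She should conclude in favor of association only if p lies clearly above the bead value.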